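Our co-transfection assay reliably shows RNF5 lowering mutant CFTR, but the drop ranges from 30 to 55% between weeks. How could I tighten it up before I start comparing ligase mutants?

The likeliest source is weekly variation in transfection, which changes both CFTR load and RNF5 dose. I'd add an internal reference to the CFTR plasmid, ideally IRES-GFP on the same transcript, and quantify band B relative to GFP. Co-transfected GFP is a reasonable stopgap, whereas actin only corrects for loading.

Next, settle the CFTR level, since excess substrate may saturate the endogenous degradation machinery and shrink the drop. In a six-well plate, try 50, 150 and 500 ng with and without RNF5. If the drop deepens with less CFTR, work where it levels off, and consider a weaker promoter than CMV if it never does. Otherwise, keep your current amount.

Then titrate RNF5 against fixed CFTR. Try 0, 10, 25, 50, 100 and 250 ng RNF5, keeping total DNA constant with empty vector throughout. Choose a dose just below the plateau, because excess ligase can make partly defective mutants look normal. Use one aliquoted prep of each plasmid, make a CFTR master mix before splitting it between ligases, and dilute the DNA so that you never pipette less than 2 µL.

Cell state is the next suspect. Seed counted cells within a narrow passage range, transfect at about 70% confluence, and harvest at a fixed time, such as 24 hours. For the blot, warm samples at 37°C for 15 minutes, since boiling aggregates CFTR, and use fluorescent detection with a dilution series to confirm linearity.

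To locate the noise quickly, rerun saved lysates from your best and worst weeks in duplicate on one gel. If they converge, the blotting is responsible. If they still differ, it's the cells, transfection or lysis, and probing for RNF5 will show whether the drop tracks ligase expression.

Some weekly variation will remain, so include empty vector, wild-type RNF5 and a RING-dead control in every experiment, and compare each mutant with that day's wild type. Keep empty vector as the baseline, since dead RNF5 can stabilize CFTR, and check mutant expression so that instability isn't mistaken for lost activity. Run duplicate wells on three or four separate days and analyze log ratios with day as a blocking factor. If you need to resolve subtler differences, switch to flow cytometry with GFP-tagged CFTR and an mCherry reference on the same transcript.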